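A worm biologist would naturally take normal detergent extraction of lamin to mean that the nuclear lining has loosened properly. But mutants missing a few phosphorylation sites can pass that test while failing to move lamin into the nuclear interior. Possibly the remaining phosphorylation is enough for one task only.

I've also read that bees trained on a blend can extend their proboscis equally to every component, until dilution exposes unequal learning. A strong smell probably triggers even a faint memory. In both cases, a low bar makes partial function look whole.

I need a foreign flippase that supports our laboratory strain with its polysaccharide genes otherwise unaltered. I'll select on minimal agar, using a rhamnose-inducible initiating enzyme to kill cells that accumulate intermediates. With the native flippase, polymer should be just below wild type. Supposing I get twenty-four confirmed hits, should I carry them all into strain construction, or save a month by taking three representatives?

My plates could be another low bar, with colonies concealing differences as extraction and proboscis extension do. New activities are often weak, so hits may sit just above the survival threshold. That's only a plausible explanation, but rescue with inducible initiation often doesn't carry over to native expression. The slight polymer shortfall describes cells with a good flippase, and can't tell me what extra load awaits a poor one. Three representatives could all fail while a usable allele stayed in the freezer.

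I'll take all twenty-four. Whereas the bees need a weaker stimulus, my revealing condition is native initiation. Each allele goes at the native flippase locus in that background, with a second, inducible native flippase kept on during construction. Then I'll compare dilution plates with and without inducer, delete the second copy wherever growth holds up, and check that polymer is still made.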